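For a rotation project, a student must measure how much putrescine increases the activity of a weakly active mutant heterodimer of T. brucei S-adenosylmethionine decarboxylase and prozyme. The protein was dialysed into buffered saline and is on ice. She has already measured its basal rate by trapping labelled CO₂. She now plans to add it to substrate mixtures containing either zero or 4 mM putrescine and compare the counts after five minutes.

Question 1. Why might her plan give the wrong answer, and in which direction?

Answer. It risks an underestimate. Abundant activator need not act quickly, and this enzyme's response to putrescine appears to build slowly. Her reactions could end long before the protein is fully stimulated.

Question 2. How should she run the comparison?

Answer. She should first keep two capped, substrate-free enzyme samples at 37°C for about two hours, one with 4 mM putrescine and one with buffer. Basal activity reportedly survives this unchanged. She then adds prewarmed labelled substrate while maintaining the putrescine level, seals immediately with traps, and acidifies within the linear range. Stimulation is the treated rate divided by the control rate, after blank subtraction.

Question 3. How can she tell whether that wait suits her mutant?

Answer. Support for the timing is limited, so she should assay both samples after 0, 30, 60, 120 and 180 minutes of warming. The treated rate should stop climbing, and the control should remain constant. A declining control would overstate stimulation.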